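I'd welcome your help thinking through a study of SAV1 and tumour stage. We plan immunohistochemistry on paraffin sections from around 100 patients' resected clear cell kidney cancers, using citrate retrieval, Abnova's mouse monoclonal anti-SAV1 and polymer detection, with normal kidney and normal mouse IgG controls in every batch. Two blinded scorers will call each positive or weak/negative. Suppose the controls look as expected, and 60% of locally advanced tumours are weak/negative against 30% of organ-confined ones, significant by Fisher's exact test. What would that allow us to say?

A SAV1 molecule in a kidney tumour experiences warm ischaemia once the vessels are clamped, waits through removal and transport, and is immobilized only when formalin reaches it. Advanced tumours tend to be larger and may fix more slowly, so degradation could imitate stage-related loss. To explain the whole gap, however, handling would have to turn about three in seven otherwise positive advanced tumours weak or negative. Total protein staining usually tolerates routine delays much better than phosphorylation does, making so large an effect unlikely in viable, normally fixed tissue. Preserved morphology and staining in neighbouring non-tumour cells offer a check on the same slides.

After retrieval, the molecule meets an antibody that might also bind other proteins. Normal mouse IgG cannot exclude this, and the expected kidney pattern is only partial reassurance. Yet unrelated binding would usually make SAV1-deficient tumours look positive and blur the difference. Creating this result would require a cross-reacting protein that both dominates staining and declines with stage, and nothing described points to one. Fixed SAV1-knockout and parental cell pellets would strengthen the attribution if that validation is unavailable.

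The result would support saying that reduced SAV1 immunostaining is associated with locally advanced clear cell kidney cancer, being about twice as frequent as in organ-confined disease, with an odds ratio of 3.5. Lower SAV1 protein is the likeliest explanation. It would not establish that SAV1 loss drives invasion, is independent of grade or predicts survival.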